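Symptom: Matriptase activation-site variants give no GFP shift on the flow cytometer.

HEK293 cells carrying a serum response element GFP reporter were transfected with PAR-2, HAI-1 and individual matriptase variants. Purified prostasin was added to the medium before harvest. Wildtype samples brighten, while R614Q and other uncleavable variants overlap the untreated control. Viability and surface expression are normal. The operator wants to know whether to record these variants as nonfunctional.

Repeat with cotransfected full-length, active, membrane-anchored prostasin in place of the purified protein. Use equal amounts of prostasin, matriptase, HAI-1 and PAR-2 plasmids. Soluble prostasin can stimulate wildtype yet miss a working zymogen, whatever instrument reads the reporter.

Compare GFP with no-matriptase cells given the same prostasin plasmid. R614Q should now approach wildtype, while S805A matriptase and S238A prostasin controls stay near baseline. Score nothing until that holds. This false negative is established only for R614Q, so retest each variant before concluding that it needs cleavage.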